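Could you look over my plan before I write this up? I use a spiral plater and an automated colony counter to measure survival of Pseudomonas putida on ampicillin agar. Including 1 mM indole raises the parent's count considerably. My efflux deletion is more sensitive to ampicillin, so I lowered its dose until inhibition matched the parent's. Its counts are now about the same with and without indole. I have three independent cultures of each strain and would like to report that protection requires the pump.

Give both strains a range of indole concentrations before making that claim. Deleting a pump can move the concentration at which indole helps, so your mutant could be well protected at 0.25 mM and show nothing at 1 mM. Matching the ampicillin leaves that possibility open, however the colonies are counted.

1. Keep your matched ampicillin doses, provided both sharply reduce growth without indole.

2. Pour 0, 0.1, 0.25, 0.5 and 1 mM indole, each with and without ampicillin. That makes ten plates per strain per replicate.

3. Box each indole concentration separately, since the vapour also protects. Count at one fixed time, such as 24 hours, because cells can consume small doses within hours.

4. At each concentration, divide the viable count with ampicillin by the count without it. Protection is log10 of that fraction minus log10 of the same fraction at zero indole. Enter blank plates as detection limits, and flag concentrations where indole alone impairs growth.

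5. If the mutant still shows nothing, add 0.05 mM and, if tolerated, 2 mM, and try neighbouring ampicillin doses.

6. Regrow scattered or irregular survivors without either compound and retest them. Your counter cannot distinguish stably resistant colonies from protected ones.

7. Compare the full curves. Repeatable protection anywhere means the pump is not strictly required. A displaced peak suggests that it affects the effective dose, and a smaller peak suggests that it contributes. A flat curve across tolerated doses, with protection restored by complementation, supports a requirement within that range.

I would watch the low concentrations most closely, since efflux mutants can need less indole. The evidence for that is qualitative and mostly from P. aeruginosa, so let your own curves establish the direction. For now, write that protection was not detected at 1 mM.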